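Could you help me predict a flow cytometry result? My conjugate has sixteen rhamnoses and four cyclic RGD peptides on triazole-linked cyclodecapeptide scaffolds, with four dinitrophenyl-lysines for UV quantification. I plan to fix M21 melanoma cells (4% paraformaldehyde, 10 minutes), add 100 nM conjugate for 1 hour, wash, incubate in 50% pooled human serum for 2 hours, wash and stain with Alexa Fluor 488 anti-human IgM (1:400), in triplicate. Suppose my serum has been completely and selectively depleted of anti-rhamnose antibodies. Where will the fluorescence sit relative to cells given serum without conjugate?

Removing anti-rhamnose antibodies closes one route to IgM recruitment, but your conjugate carries a second hapten. Dinitrophenyl (DNP) is a classic target of natural human antibodies, including IgM, and a selective rhamnose depletion leaves these in the serum. The RGD peptides should anchor the conjugate to the abundant αvβ3 on M21 cells, even after mild fixation. Four DNP groups per molecule, repeated across the surface, then offer the multivalent display that low-affinity IgM needs. The sugars could partly shield them, but complete masking of groups on flexible lysine side chains seems unlikely, especially against two hours in 50% serum.

IgM might also bind the cyclodecapeptide or triazoles. That would require a substantial pre-existing antibody population against a small synthetic framework, so I would expect little contribution beside DNP.

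The fluorescence will most likely sit above that of the serum-only cells, because of anti-DNP IgM, although the size of the shift depends on your serum pool and DNP accessibility. Residual signal would therefore not show that depletion had failed. To confirm the cause, preincubate the serum with excess soluble DNP-lysine or use a DNP-free conjugate. Either should bring the signal close to baseline.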